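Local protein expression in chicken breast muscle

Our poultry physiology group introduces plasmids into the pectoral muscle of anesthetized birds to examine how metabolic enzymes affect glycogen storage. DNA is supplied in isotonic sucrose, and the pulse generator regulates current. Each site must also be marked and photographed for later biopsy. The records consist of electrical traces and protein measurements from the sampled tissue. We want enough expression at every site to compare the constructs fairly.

Finish marking and photography first, so that nothing separates injection from pulsing. At fixed current, voltage follows V = I/G, and sucrose boosts the field by reducing conductance, G. A large injection does not make that reduction last. In mouse muscle, only about 60% of it remains after a minute and none after five, probably because ions move in and fluid moves away.

1. Obtain G_baseline from current divided by voltage in uninjected muscle. Use the actual electrodes and settings, because both affect the reading. Do not inject saline for this purpose, as it makes tissue more conductive.
2. Enable the generator in advance, with capacity for about twice the baseline voltage. Otherwise it may reach its limit and deliver too little current.
3. Fix the electrodes to the needle, or arrange them to need minimal movement, because positioning consumes the most useful seconds.
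4. **Inject, center the electrodes in the deposit and pulse without pausing.** Judging from mice, a minute's hesitation may cost half the protein yield. Write down the elapsed time and reproduce it in every bird, so that handling does not distort the construct comparison.
5. Calculate G_pulse from the delivered current and measured voltage. G_baseline/G_pulse gives the relative field, though only roughly, because electrode interfaces contribute to both readings. If G_pulse is at or above baseline, credit the sucrose with no benefit and investigate delay, electrode position and escaping fluid.
6. Commission each new setup with waits of zero, one and five minutes in separate muscles, assessing conductance and expression together. The guidance comes from a narrow body of mouse evidence, and tissue, blood flow, volume and electrode spacing could all change it. Detectable expression alone proves little, since late pulses still transfect.
7. Where a wait is unavoidable, measure G at that wait and set I = G × V for the intended voltage. A current chosen for freshly injected muscle would give a weaker field than planned.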